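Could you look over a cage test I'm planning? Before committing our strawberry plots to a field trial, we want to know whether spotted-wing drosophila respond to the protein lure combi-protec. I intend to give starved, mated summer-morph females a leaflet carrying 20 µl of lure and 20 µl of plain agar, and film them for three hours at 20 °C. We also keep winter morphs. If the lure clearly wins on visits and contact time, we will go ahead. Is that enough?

Add water as a second blank, or your rule could reject a lure that flies do respond to. Under these conditions, expect agar to receive five or more times the visits that water does and more than ten times the contact. Combi-protec doesn't clearly beat agar in either morph. That is no proof of equivalence, as average contact time leans about twofold toward the lure. Here is the plan I would follow.

1. Put 12% agar droplets on leaflets without flies and confirm that they keep their shape for three hours. I can't vouch for how flies treat softer gels.

2. Offer your winter morphs yeast beside agar. They should strongly favor yeast. This shows that your setup picks up large preferences, though it might still miss modest ones.

3. Keep your lure against agar pairing, with about eight cages. It is workable, but nobody has shown that agar gives the truer answer.

4. Alongside it, run about eight cages of lure against water and eight of agar against water, all at 20 µl. This step matters most, because it reveals whether the blanks differ for your strain and whether that affects your conclusion.

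5. Top up the water throughout, since it dries in an hour to an hour and a half. The lure dries as well, but flies eat the residue, so keep scoring that spot.

6. Analyze visits and contact time within each pairing. Don't deduct the agar response measured beside water from anything else, because it changes when food is nearby.

If the two blanks perform similarly, judge the lure against replenished water. If agar wins and changes the verdict, try an inert bead to see whether a mere object draws flies, and put both comparisons in your field proposal. The agar response may or may not hold outdoors, so don't cancel the trial solely because the lure fails to beat it.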